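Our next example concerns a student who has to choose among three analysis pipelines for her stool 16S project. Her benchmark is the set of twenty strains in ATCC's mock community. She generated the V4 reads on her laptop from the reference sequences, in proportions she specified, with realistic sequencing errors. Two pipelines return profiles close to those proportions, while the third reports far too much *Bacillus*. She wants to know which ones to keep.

Most people would score each pipeline against the expected composition and keep the closest, and here that is the right thing to do.

When would you hesitate? You would hesitate if the reads came from extracting a vial of cells. ATCC's whole-cell version of this community can yield around five times its nominal *Bacillus* share, even with extraction methods that work well on other material. If every method shares a severe distortion like that, you need a second supplier's mock before ranking anything.

But her reads came from a computer. No cells were prepared or lysed, and she knows exactly what went into the file. Any extra *Bacillus* was introduced by the analysis.

So she should group the output by genus and calculate Bray-Curtis dissimilarity from the input proportions. To do that, add up the absolute differences between the proportions and halve the total. She can keep the two pipelines that score well and choose between them on accuracy and convenience. If she wants to rescue the third, its filtering settings and reference database are the places to look.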